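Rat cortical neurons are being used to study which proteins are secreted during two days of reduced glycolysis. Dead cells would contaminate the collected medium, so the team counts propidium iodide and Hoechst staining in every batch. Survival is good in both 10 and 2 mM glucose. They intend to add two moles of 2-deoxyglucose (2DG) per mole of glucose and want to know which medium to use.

The dead fraction plausibly depends on how much glucose the neurons can still use. For glucose G and 2DG concentration D, with half-saturation constants Km and Ki, simple competition gives

v/Vmax = (G/Km)/(1 + G/Km + D/Ki).

Setting D = 2G and inverting gives

Vmax/v = 1 + 2Km/Ki + Km/G.

The ratio fixes the middle term, but the last term grows fivefold between 10 and 2 mM glucose. Because transporter Km values are millimolar, that growth matters. Thus 2/4 mM allows less flux than 10/20 mM, despite containing less inhibitor. Glucose-only cultures lack the middle term altogether, so their survival cannot vouch for either mixture.

It follows that the team must titrate absolute amounts. They should start at 10/20, then test 5/10 and 2/4 mM against glucose-matched controls containing mannitol instead of 2DG. Across independent preparations, they should divide propidium iodide-positive by Hoechst-positive nuclei, choose a mixture without excess death beyond two days, and verify lowered NADH/NAD+ at about two hours.

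The link between flux and death is untested, and these starting concentrations come from limited mouse hippocampal evidence, so their own titration must decide.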